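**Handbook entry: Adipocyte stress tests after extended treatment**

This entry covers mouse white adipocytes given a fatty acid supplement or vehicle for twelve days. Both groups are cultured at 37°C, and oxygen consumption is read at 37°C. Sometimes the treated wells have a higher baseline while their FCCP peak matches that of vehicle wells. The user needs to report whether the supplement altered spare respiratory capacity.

Analyze the 37°C run as usual, and report reduced spare capacity if the corrected rates bear it out. A similar trace can mislead when adipocytes adapted for days to 31°C are warmed for the assay, which can obscure their higher maximum. These cells were grown and measured at one temperature, so a second assay temperature is unnecessary.

1. Confirm that FCCP was titrated for both treatments, because too little or too much underestimates the peak.
2. Remove each well's rotenone/antimycin-resistant rate from its baseline and peak, because that oxygen use lies outside the respiratory chain.
3. Divide by DNA content, because twelve days of treatment can change cell numbers.
4. Take basal from maximal respiration to find spare capacity, which expresses how far the cells can raise their rate.
5. Compare treatments across independent cultures, because wells on one plate are only technical replicates.
6. Present all three parameters, so readers can see that a higher baseline under a similar maximum accounts for the smaller reserve.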